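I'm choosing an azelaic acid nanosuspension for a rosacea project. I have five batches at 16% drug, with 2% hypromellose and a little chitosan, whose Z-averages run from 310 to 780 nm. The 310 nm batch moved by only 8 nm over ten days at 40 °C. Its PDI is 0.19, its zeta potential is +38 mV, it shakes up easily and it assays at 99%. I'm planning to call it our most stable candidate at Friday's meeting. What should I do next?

Light scattering describes the prevailing nanoparticles in a diluted aliquot, so its results can stay steady while sparse needles grow and settle in the vial. Your zeta potential, redispersion and assay cannot exclude them either. Azelaic acid is appreciably soluble, and finer particles dissolve more readily, especially feeding growth during warm storage. Your favourite may be the most vulnerable.

Before Friday, examine all five batches, redispersed and undiluted, at 200× and 500×. Photograph a fixed number of fields and keep the slides wet. Reject any batch with needles longer than 2 µm, whatever its Z-average.

Then make fresh batches and inspect them immediately, recording those with needles as initial failures. Store the rest sealed at room temperature and 40 °C for ten days and look again. Size them alongside in drug-saturated diluent filtered at 0.1 µm.

Choose among needle-free batches and confirm in independent preparations and your final vehicle. If all fail, mill more gently and try hypromellose near 3%. Evidence for that level is thin, so repeat the screen.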